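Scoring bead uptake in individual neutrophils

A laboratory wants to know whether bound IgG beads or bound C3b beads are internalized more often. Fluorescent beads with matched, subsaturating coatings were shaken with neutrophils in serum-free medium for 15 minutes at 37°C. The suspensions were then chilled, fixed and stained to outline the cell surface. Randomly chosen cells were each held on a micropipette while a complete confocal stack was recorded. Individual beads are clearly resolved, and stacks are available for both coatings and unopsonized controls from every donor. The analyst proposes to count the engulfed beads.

Counting is appropriate here. Engulfment counts can overrate a weak opsonin when a micropipette is used to deliver beads to living cells. Under those conditions neutrophils readily take up both C3b and IgG beads, although many bound C3b beads would remain outside in suspension. Firmer contact or cell handling may be responsible, but the cause is unproven. In this experiment, binding and uptake took place in a shaken suspension, and the cells were fixed before the pipette touched them. It cannot have prompted engulfment, so the analysis proceeds in the ordinary way.

1. Code the stacks so that the scorer does not know the coating.
2. Inspect every plane of each cell. Score a bead as internal when it lies wholly within the cell outline, and as external when it is attached to the surface or sits in an open cup. Ignore beads that do not touch a cell, and record doubtful ones separately.
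3. Retain all sampled cells, including those that bound beads and engulfed none. Dropping them would remove the very failures being measured.
4. For each donor and coating, sum the internal beads, I, and the attached external beads, E. The internalized fraction is I/(I + E). Count beads rather than positive cells, since a cell containing one bead may carry several more outside.
5. Report associated beads per cell as well, so that binding can be distinguished from engulfment. Examine the unopsonized controls to see how much of each occurs without a coating.
6. Calculate the difference between the IgG and C3b fractions within each donor, and summarize those differences with donors as the replicates. Check that assigning the doubtful beads to either class leaves the conclusion intact.

The coating with the higher fraction is the more efficient trigger of engulfment under these conditions. The conclusion applies to beads and may not extend to microbes, which can supply additional stimuli.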